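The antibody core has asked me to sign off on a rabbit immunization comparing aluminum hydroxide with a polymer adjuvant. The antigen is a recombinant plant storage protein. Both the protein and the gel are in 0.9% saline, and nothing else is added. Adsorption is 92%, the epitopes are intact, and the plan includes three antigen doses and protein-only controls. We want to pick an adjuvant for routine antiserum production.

I recommend running the comparison as planned and choosing by antibody response across doses after each injection. High adsorption can conceal a weak alum control when the final mixture has very little salt, as happens with dilute Tris and sucrose. Here both components are in 0.9% saline, so the mixture contains about 154 mM NaCl whatever their proportions. Its ionic strength is already near physiological, and there is no reason to add salt or spend rabbits on another buffer. I will sign off and treat alum as a fair comparator.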